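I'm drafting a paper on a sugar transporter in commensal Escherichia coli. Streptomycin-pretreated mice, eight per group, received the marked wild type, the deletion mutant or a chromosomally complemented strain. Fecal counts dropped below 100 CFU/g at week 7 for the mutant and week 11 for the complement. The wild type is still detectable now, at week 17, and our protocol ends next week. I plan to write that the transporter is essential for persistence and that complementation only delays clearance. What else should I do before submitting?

Both of your "cleared" groups have been judged entirely from feces, and those mice are still available. Strains unseen in pellets for this long can remain in gut contents, sometimes one or two orders of magnitude above the fecal limit. Your complement could even match the wild type internally. The evidence for this is limited, so test it directly.

Next week, collect a final pellet from every mouse, then harvest proximal small intestinal, ileal, cecal and colonic contents separately with clean tools. Weigh, homogenize, dilute and plate on your fecal selection medium. Multiply colonies by dilution factor and suspension volume, then divide by the product of plated volume and sample mass. A single colony sets each sample's limit.

Report positive fractions and compare loads per segment using Kruskal–Wallis and Dunn's tests. Look for a mutant confined to certain regions, and genotype colonies from pellet-negative mice.

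Then give separate verdicts on rescue of shedding, load and distribution, without treating nonsignificance as equivalence. For now, your data support only shortened shedding with partial rescue.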